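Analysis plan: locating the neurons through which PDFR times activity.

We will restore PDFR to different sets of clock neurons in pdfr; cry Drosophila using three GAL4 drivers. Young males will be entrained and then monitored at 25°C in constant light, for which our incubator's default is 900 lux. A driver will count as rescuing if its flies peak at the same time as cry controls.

Run every rescue line at measured intensities of 30 and 1,000 lux, beside background-matched cry and unrescued pdfr; cry flies. Bright light alone nearly removes the double mutant's roughly six-hour delay while barely moving controls, so at 900 lux an ineffective driver could pass.

Take individual cosine peaks on day two, before rhythms fade, and compare circular means wherever peaks cluster. Add intermediate intensities if genotype differences change. Credit a driver with rescue only where it restores control timing and unrescued flies remain clearly shifted, and name that intensity.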